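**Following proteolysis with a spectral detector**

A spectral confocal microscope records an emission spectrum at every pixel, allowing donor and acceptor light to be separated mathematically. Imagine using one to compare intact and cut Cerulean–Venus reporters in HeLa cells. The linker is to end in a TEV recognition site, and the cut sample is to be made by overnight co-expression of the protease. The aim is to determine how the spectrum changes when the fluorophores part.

The spectrum reflects whatever mixture the cell contains. In HeLa cells, a canonical site immediately before Venus is cleaved only partly, leaving more than half the FRET even at high protease doses, so the comparison understates the change. Methionine at P1′, the position following the cut, nearly abolishes cleavage. Retaining glycine there and placing FLAG directly after it gives nearly complete cleavage with much less protease plasmid. Build the reporter this way, transfect 100 ng of each plasmid per well of a 12-well plate, and compare the next day's spectra with those of reporter-only cells.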